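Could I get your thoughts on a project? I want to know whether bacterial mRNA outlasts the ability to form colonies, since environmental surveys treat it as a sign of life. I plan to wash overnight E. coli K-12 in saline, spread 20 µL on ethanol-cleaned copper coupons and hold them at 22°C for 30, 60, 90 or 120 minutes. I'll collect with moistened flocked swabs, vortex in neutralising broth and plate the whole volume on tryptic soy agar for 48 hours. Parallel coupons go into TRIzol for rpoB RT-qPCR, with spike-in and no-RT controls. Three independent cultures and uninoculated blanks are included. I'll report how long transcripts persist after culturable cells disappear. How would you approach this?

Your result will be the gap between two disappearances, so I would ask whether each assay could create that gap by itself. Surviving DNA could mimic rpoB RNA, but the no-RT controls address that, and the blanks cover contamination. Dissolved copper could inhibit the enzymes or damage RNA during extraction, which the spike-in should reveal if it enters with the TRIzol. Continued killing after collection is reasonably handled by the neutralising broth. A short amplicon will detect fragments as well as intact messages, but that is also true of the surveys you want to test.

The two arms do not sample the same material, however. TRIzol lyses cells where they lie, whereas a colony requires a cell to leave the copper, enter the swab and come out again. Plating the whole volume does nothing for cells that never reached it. Nor does it help cells that die on the way. Incomplete pickup alone might cost a few-fold, which would shift the endpoint only modestly during rapid killing. What remains untested is whether cells exposed to copper tolerate collection as healthy ones do. Since your clock starts at the first blank plate, any large loss here would be counted as transcript persistence.

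Membrane damage makes such fragility plausible, but the scale is something measured in a small amount of experimental work rather than deduced. On copper, pressing a nutrient gel directly onto the surface typically yields orders of magnitude more colonies than swabbing and eluting. On stainless steel there is little difference. The likely explanation is that injured cells revive on gel but die when rubbed or vortexed, so changing the medium or shaking harder is unlikely to close the gap. You could report mRNA from supposedly unculturable cells while many could still form colonies.

I would make direct contact plating the measure of culturability, pressing hydrated Petrifilm onto its own undisturbed coupon at each time. Run swabs and films side by side once on copper and steel to see the discrepancy in your hands. Count transcripts as outlasting culturability only after the contact films turn blank.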